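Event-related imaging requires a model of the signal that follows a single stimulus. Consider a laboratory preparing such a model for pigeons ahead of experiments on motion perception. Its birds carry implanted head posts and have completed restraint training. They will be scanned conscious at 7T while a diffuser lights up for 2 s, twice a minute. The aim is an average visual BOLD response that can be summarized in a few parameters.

The chief requirement is an attentive bird. Under passive viewing, trained pigeons drowse, and excluding the affected trials can exhaust the data. Motivation therefore belongs in every trial.

Subject to ethical approval, remove water for the preceding night and restore it when scanning ends. During each illumination, one pump delivers about 0.2 ml to a receptacle at the beak, and a second clears it 1 s later. Delivery is unconditional. Provided the post is rigid and the mandible unobstructed, image quality stays close to that at rest.

Monitor drinking with a piezoelectric jaw sensor, treating silence as possible sleep or satiety. Because rewarded cues engage much of the brain, confine analysis to the entopallium, a primary visual region. Define it from the first run, detrend the others, and scale each trial to its preceding 2 s. Fit the mean with a double-gamma function convolved with the stimulus boxcar.

The model describes light accompanied by water, and separating them requires probe trials of each. The advantage over passive viewing has not been quantified, so confirm wakefulness by observing the eyes.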